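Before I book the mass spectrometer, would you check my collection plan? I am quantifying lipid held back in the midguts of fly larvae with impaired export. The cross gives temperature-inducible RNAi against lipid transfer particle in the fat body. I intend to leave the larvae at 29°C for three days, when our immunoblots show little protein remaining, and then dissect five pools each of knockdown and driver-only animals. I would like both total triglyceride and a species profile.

Your three-day collection is appropriate, so go ahead and book. The case that calls for a much earlier harvest is dominant-negative dynamin expressed in enterocytes. That causes a passing rise in droplets over 3 to 6 hours, which has largely subsided by 24, perhaps because the cells also lose the ability to take lipid up. You are depleting lipid transfer particle, and the resulting retention persists. Your immunoblots are the right guide to timing.

Shift both genotypes together on the same food, and match them by developmental stage at dissection, since impaired lipid transport can slow growth. Remove any adhering fat body carefully, as its triglyceride would contaminate the gut samples. Stain a few siblings with Nile red as a routine confirmation of loading.

Run a total triglyceride assay on spare guts so that you can add a suitable amount of internal standard. Then normalise to polar lipid, treat each pool as one replicate, and report both the total and each species' proportion against the driver-only values.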